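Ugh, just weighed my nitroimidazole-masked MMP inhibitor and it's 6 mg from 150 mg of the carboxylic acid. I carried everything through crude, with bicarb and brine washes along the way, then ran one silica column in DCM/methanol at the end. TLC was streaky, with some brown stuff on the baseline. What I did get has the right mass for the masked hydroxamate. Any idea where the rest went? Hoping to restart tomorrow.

My best bet is incomplete coupling, with the unreacted acid lost into the bicarbonate. Did you use O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine? It is unstable, so even a fresh batch may fail. If so, make the hydroxamic acid first, with any amines protected, and O-alkylate it with the chloromethyl nitroimidazole (NaH, DMF, −5 °C to room temperature). Never heat NaH in DMF, as it can run away.

Check whatever you've kept by LC-MS tonight.

1. Acidify the washes to pH 3 and extract with ethyl acetate. Finding acid points to poor coupling, so use fresh coupling reagent on either route. Finding product means you need more back-extractions.
2. Flush the silica with 20% methanol in DCM, since these compounds can stick. If product emerges, switch to reverse phase.
3. If neither holds much, the brown baseline suggests decomposition, so avoid excess strong base and light, and evaporate below 35 °C.

Tomorrow, start with 20 mg, confirm conversion before each workup and purify the intermediates. Use your 6 mg as a TLC reference, and keep every layer until you've weighed the product.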